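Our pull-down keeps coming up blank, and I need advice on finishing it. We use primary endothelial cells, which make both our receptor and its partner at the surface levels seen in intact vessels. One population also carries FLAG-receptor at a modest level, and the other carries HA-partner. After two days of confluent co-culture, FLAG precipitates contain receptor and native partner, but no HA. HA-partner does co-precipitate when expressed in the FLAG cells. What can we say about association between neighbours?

You can report that it was undetected under these conditions, once the routine checks are complete.

A blank co-culture can mislead when the bait cells lack the partner, because some baits may need a copy in their own membrane before they capture one next door. Your FLAG cells already have native partner on their surface at the level found in vessels. That component is present, so an extra mix with partner transfected into them is unnecessary. HA already identifies the neighbour's copy, and you can finish with your existing design.

1. Confirm by staining that both tagged proteins reach the cell surface and that FLAG cells frequently touch HA cells. Large separate patches would leave few useful contacts.
2. Repeat the 48-hour co-culture with independent cell preparations, keeping expression, mixing ratio and lysis conditions consistent.
3. Include cells without FLAG mixed with HA cells to measure bead background, and FLAG cells mixed with empty-vector cells to check the HA antibody.
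4. Grow and lyse the two populations separately, then pool the lysates. This shows whether any faint band could have formed after extraction.
5. Process your co-expressing cells alongside as a positive control for recovery and detection of HA-partner.
6. Blot inputs and precipitates for FLAG, HA and total partner, using unsaturated exposures. Divide precipitated HA by recovered FLAG. The native partner band cannot answer your question, since either population could have supplied it.

If that ratio stays at the level of the empty-vector and pooled-lysate controls while the positive control works, write: "The receptor co-precipitated co-expressed partner, but association with partner from neighbouring cells was not detected under these conditions." If it consistently exceeds them with clean bead background, you have support for a complex between cells.

State the detergent and wash conditions in your report, because weak or brief associations can be lost in any pull-down.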